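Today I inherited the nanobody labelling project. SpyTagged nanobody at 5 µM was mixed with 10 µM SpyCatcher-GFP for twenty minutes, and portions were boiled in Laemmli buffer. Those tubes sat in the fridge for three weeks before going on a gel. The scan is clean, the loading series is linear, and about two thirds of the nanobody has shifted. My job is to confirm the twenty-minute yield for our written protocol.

Measuring the scan again cannot confirm that yield. Both unreacted partners shared a tube for three weeks, and they can apparently go on joining after boiling, perhaps as some SpyCatcher refolds. The linear loading series only shows that the conjugate was measured properly on the day of the gel. Since the bond is permanent, I will record two thirds as an upper bound.

For the protocol I need a new reaction, with a gel waiting in the tank. At twenty minutes I will add Laemmli buffer, heat for five minutes at 95 °C and load straight away, next to an equal amount of unreacted nanobody. The yield is one minus the ratio of the free nanobody band to that reference band.

The old figure could be as much as about double the truth, but this effect is poorly characterised, so halving it would be a guess. To see whether our fridge habit matters, I will keep some of the new sample for three weeks and compare it with its own fresh result.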